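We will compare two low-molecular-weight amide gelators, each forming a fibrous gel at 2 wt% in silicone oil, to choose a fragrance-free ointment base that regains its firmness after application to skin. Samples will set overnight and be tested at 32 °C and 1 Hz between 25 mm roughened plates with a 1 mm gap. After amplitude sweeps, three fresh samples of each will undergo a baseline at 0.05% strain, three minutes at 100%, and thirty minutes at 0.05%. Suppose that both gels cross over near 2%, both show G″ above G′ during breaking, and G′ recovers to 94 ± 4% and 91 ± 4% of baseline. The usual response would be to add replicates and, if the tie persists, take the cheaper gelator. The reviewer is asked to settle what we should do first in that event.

We should first see whether the tie could be a measurement artefact. The 0.05% probe is fortyfold below the crossover, so it is unlikely to disturb recovery. Roughened plates make slip less likely, fresh samples remove carryover, and 32 °C suits skin. Both gels also clearly yield, since G″ exceeds G′ at fifty times the crossover strain. We can accept that they recover similarly from this treatment.

But does this treatment stand in for application? An oscillatory step test shows whether a network recovers after yielding in place. At 100% strain across 1 mm, the plate edge moves only 1 mm each way and keeps returning to its start, with a peak shear rate of about 6 per second. If we assume that a finger moves at 10 cm per second over a 0.1 mm film, rubbing gives about 1,000 per second, and each stroke carries the material hundreds of film thicknesses.

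That difference matters for fibrous gels. Modest oscillation can open junctions between clusters while leaving the fibres intact and close enough to reconnect, which is sufficient to put G″ above G′. Sustained flow can break, align and bundle the fibres themselves. Rebuilding may then require gelator to dissolve and reassemble, which could be slow for hydrogen-bonded amides in silicone oil at skin temperature. We do not know that these gels will differ in that respect, but there is a real risk that both have passed an easy test and that one or both would stay soft after rubbing.

More replicates would only refine a three-point difference under conditions the ointment will not meet. So our first step should be to repeat the comparison on fresh samples with continuous rotational shear as the breaking step, approaching 1,000 per second for about thirty seconds at a narrower gap, followed by the same gentle recovery measurement. We should confirm that the sample stays in the gap, because lost material would mimic poor recovery. I am confident that this is the more informative experiment, though unsure whether it will separate them. Price should decide only if both regain adequate firmness afterwards.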